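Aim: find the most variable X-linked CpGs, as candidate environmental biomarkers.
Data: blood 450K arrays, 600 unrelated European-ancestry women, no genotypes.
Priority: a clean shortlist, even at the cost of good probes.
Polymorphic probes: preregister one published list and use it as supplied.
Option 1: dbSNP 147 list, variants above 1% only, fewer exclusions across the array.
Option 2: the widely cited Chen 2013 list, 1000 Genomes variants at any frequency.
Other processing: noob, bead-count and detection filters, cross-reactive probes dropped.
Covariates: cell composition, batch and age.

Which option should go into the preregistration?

Bisulphite conversion turns methylation into a sequence difference, so an inherited C-to-T change can read as an unmethylated cytosine. Variants near a probe's extension site can also distort its signal. Ranking by variability then enriches for exactly these artefacts, and without genotypes the exclusion list is the main defence.

The remaining steps offer little backup. Noob corrects background and dye bias, bead-count and detection filters pass bright polymorphic probes, and removing cross-reactive probes addresses a different fault. Adjusting for cell composition, batch and age removes competing variance, which can move genetic artefacts further up the ranking.

A 1% threshold preserves good probes but also admits rarer variants. Among 1,200 X chromosomes, an allele at 0.5% gives about six carriers. If each shifts by 0.3 in beta value, they alone produce a standard deviation near 0.03, enough to matter. Common variants can produce several times that. Since losing good probes is acceptable, an any-frequency list is preferable, provided that it also removes the common variants on X.

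That condition does not follow from the totals. Using a list as supplied imports its chromosome coverage along with its frequency threshold. Only about 2% of 450K probes are X-linked, and sex chromosomes are often processed separately or omitted in variant annotation. A list could therefore exclude far more probes overall while excluding few or none on X, and wide use in autosomal analyses would not expose the gap. This is a risk for Option 2 rather than an established defect, but it would leave the strongest artefacts at the top of this particular shortlist.

Before preregistering, both polymorphism lists should be joined to the array manifest and their X-linked exclusions counted, separately from any cross-reactive entries. This takes minutes and uses no study data. If Option 2 flags X probes at a rate broadly comparable to its autosomal rate and remains the stricter list there, register Option 2. If its X coverage is absent or conspicuously thin, register Option 1, with its coverage confirmed by the same count.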